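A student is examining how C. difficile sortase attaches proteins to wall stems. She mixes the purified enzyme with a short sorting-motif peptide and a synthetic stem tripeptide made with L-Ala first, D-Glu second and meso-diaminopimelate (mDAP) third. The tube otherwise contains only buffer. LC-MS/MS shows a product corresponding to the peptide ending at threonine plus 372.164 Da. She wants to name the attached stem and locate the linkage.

When would this mass leave the residue order uncertain?

It would after digesting intact cells with a presumed amidase such as CD27L. Tetrapeptides can then lose L-Ala and match the tripeptide's formula exactly.

Which stem should she report here?

She should report the ordinary tripeptide beginning with L-Ala. She supplied that defined molecule, and the tube contains neither tetrapeptides nor wall hydrolases.

How does she locate the linkage?

She looks for threonine-containing y ions carrying only mDAP (+172.085 Da), which identify it as the attachment residue.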